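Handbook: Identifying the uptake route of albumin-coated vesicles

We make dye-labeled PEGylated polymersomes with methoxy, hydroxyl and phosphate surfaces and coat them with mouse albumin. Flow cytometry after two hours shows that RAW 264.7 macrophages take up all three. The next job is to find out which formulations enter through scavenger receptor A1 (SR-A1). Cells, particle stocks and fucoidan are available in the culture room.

Always measure what fucoidan does to uncoated vesicles. At saturation in serum-free RAW 264.7 cultures, it can raise their uptake on all three surfaces. That boost may cancel a real blockade of coated vesicles.

1. **Set up four conditions per surface.** Run bare and coated vesicles, each with vehicle and fucoidan, in every biological replicate. The bare pair reveals the boost.
2. **Wash the cells and omit serum.** Otherwise, serum proteins will coat your bare control.
3. **Titrate on both particle forms.** Include 2.5 mg/mL for 30 minutes before the two-hour uptake. Inhibition may require saturation, so a low-dose negative says little.
4. **Calculate the response within each replicate.** Subtract matching cell-only backgrounds, then take R = median fluorescence with fucoidan / median fluorescence with vehicle.
5. **Compare the responses.** Test the coating-by-fucoidan interaction on log fluorescence. Report R(coated)/R(bare) only as a summary, because it assumes both forms receive an equal boost.
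6. **Read coated against bare.** When bare uptake rises, a fall in coated uptake supports recognition of albumin, a flat response may conceal blockade, and a similar rise gives no evidence of recognition.
7. **Check the cells at the working dose.** Changes in viability or surface SR-A1 would complicate the reading.
8. **Characterize the coating.** Measure folding by circular dichroism, since surface polarity is an unreliable guide. Measure zeta potential, since albumin can increase uptake simply by shielding negative charge.
9. **Confirm with knockdown or a blocking antibody.** Fucoidan alone cannot identify the receptor.

The boost is unexplained, and the evidence is limited to one cell line and polymer family. There is no established correction factor, so include the bare pair every time.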